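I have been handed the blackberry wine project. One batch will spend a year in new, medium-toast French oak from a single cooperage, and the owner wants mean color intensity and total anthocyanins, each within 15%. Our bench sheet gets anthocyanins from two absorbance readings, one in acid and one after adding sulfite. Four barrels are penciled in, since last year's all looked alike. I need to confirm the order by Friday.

Four should cover color, whose between-barrel coefficient of variation (CV) is around 3% in grape wine. But our anthocyanin figure is total pigment color minus scaled sulfite-resistant color. Once about half the pigment has polymerized, I will be measuring a small remainder that magnifies changes in either reading. I should allow for a CV of 30–50%, however alike the barrels look.

For a 95% interval, I solve n = (t × CV/15)², with n − 1 degrees of freedom. That means about 18–46 barrels, and repeating assays will not remove differences between them.

Before requesting that many, I will sample last year's barrels individually and run our assay alongside HPLC or the pH-differential assay. Those can give CVs of 3–10%, which would mean about five barrels at most. The evidence for that is thin, the gap is unexplained, and blackberries may behave differently, so my own CVs will set the order.

If every assay scatters widely, I will ask the owner to accept a wider interval or make color the primary outcome.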